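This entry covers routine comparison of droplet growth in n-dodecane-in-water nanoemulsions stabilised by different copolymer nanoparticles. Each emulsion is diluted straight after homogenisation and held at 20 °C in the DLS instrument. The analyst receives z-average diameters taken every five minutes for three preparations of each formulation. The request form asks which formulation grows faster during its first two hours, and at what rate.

A hasty fit of diameter cubed would overstate the rate eightfold, because the rate is defined using radius. The z-averages themselves are suitable. They can conceal coarsening over weeks of storage, when sizes need separating by centrifugation, but this request concerns two hours in fresh, diluted samples. DLS can follow that stage, so proceed normally.

1. Halve each z-average and cube it, since Ostwald ripening makes radius cubed increase roughly linearly at early times.
2. Plot these values against time since preparation, so that all runs share an origin.
3. Fit a straight line and inspect the residuals, because marked curvature would make a single rate misleading.
4. Record the slope in nm³/s, as this is the initial ripening rate.
5. Average the three slopes for each formulation and compare the differences with their scatter, so that preparation variability is not mistaken for a formulation effect.
6. Report the ranking with the temperature and time window, because an initial rate cannot be extended to predict weeks of storage.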